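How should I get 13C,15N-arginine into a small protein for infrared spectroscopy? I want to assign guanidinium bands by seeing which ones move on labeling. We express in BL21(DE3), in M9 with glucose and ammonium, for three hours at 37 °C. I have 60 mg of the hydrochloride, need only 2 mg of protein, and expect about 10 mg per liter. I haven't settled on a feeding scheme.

Best answer: Trifluoroacetate absorption is the familiar worry in this spectral region, but your label comes as the hydrochloride.

The important choice is how much to feed a host that doesn't depend on being fed. It's tempting to total up what goes into new biomass and trust feedback to close the internal source. But that sum ignores other uses of the nutrient, and anything the cells still make dilutes the isotope.

For you, such a sum would suggest 30–50 mg/L of arginine. Much of each guanidinium band could then remain at its original frequency, and you might assign it to some other group.

Incorporation in this kind of culture can have a sigmoidal dose dependence, with low labeling up to about 40 mg/L and more than 85% at 80–120 mg/L. Diversion into other pathways is plausible but hasn't been established. Aim for 100 mg/L of free arginine, which is 120 mg/L of your salt. Put 36 mg into 300 mL at OD600 0.6, wait 30 minutes, and induce. That should give enough protein and leave some label spare. Other groups get mixed results, so compare labeled and unlabeled intact masses before assigning bands. If enrichment is poor, spend the remainder on small cultures spanning 40–160 mg/L.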